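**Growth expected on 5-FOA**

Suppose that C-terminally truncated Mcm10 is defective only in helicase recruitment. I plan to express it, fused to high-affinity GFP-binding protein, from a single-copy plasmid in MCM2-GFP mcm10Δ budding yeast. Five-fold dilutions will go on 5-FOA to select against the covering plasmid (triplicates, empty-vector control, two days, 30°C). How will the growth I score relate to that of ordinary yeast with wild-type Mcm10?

If recruitment is the truncation's only defect, tethering it to Mcm2 should supply what is missing. GFP-binding protein holds GFP tightly, so even single-copy expression should put Mcm10 on helicases.

Could the tether itself hurt? GFP and its binder add roughly 40 kDa, and the link would rarely release. To spoil the rescue, it would have to obstruct the helicase or prevent an essential departure of Mcm10. But MCM2-GFP yeast are viable, Mcm10 can accompany the replisome, and a flexible attachment lets its own contacts form and break. I also wonder whether abundant spare Mcm2-GFP would soak up the fusion, but Mcm10 has unstructured regions and DNA-binding activity that should help it reach neighbouring helicases, and yeast tolerate some loss of origin firing. A modest replication defect seems possible, but probably too small to show in five-fold spots.

Then I consider what 5-FOA does. It only permits growth of cells that have already lost the URA3 covering plasmid, so spot density partly reflects plasmid loss. A plasmid-free ura3 strain could look a spot or two denser for that reason alone, and a URA3 strain would die. My wild-type reference should therefore go through the same shuffle, with full-length MCM10 on the test vector and the same pregrowth with uracil.

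Against that reference, I expect approximately wild-type growth after two days at 30°C, with similar colony sizes and growth to about the same dilution. The empty vector should give essentially nothing, apart from occasional resistant colonies.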